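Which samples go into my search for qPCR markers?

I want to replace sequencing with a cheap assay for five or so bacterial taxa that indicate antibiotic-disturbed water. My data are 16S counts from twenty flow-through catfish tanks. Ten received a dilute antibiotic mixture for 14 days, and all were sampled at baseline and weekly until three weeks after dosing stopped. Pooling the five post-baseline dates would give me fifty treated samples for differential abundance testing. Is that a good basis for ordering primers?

Best answer: Find out when the water differed before you pool anything. Perhaps only day 14 carries a clear signal. Low doses can act slowly, and water can rejoin controls after one clean week, although fish skin stays changed. Pooling could dilute real markers roughly fivefold and favour taxa peculiar to individual tanks.

Keep three tanks per group for validation. With the remainder, rarefy to a common depth and run Bray–Curtis PERMANOVA on each date, with tanks as the units. Retain dates where treated-to-control distances clearly exceed those among that day's controls and those at baseline. Seven tanks per group give an average R² of 1/13 by chance, so a value near 8% means little.

Run differential abundance on the retained dates against same-day controls, accounting for tank if several dates qualify. Drop uncertain dates, and record control-like washout as previously exposed with no detectable disturbance.

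Before ordering primers, confirm that your candidates shift and return in the validation tanks. Little is known about how widely these timings hold. Describe the assay as detecting current water disturbance, since a negative cannot exclude earlier exposure.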